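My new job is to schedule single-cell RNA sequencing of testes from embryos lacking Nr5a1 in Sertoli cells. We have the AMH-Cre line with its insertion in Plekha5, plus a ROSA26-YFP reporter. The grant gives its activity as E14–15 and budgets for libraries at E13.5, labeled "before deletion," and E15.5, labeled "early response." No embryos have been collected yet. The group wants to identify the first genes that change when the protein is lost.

My "before" library could already be a knockout. Published dates only show that deletion has happened by then. This driver can label essentially all Sertoli cells by E12.5, with NR5A1 gone about a day later. That evidence is thin and other labs' results are mixed, so before sequencing I will stain our own E11.5 gonads, sexed by PCR, and E12.5–14.5 testes for YFP and NR5A1. I will bracket labeling and protein loss separately, take my baseline from a verified unlabeled stage, and place the response libraries around protein loss.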